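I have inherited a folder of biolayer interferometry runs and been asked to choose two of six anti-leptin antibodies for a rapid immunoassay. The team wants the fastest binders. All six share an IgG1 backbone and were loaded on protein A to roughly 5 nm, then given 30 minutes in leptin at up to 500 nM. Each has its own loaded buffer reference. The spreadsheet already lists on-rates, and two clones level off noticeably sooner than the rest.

I should hold the shortlist until I have checked those on-rates with covalently attached antibody. An early plateau could mean fast binding. It could also mean that binding leptin makes the clone fall off protein A, cutting the rise short. Sorting the spreadsheet might reward exactly that behaviour.

Quiet references would not reassure me, since they never contained complexes. Dividing by their remaining fraction would fail for the same reason. A tenth of this load is 0.5 nm, which could rival the whole leptin signal. The shared backbone settles nothing either, as antibodies with identical constant regions can differ.

First, I will open the raw files and look for late downturns, although half an hour may be too short to show them.

Second, I will give each clone three matched sensors, in 500 nM leptin, an unrelated protein, and buffer, and watch for up to two hours. An unrelated antibody will go into leptin too.

Third, I will flag any clone that loses signal faster than its reference only in leptin, provided the unrelated antibody does not. Sinking beneath the reference would be persuasive, but remaining above it clears nobody.

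Fourth, I will measure flagged clones on amine-reactive sensors, and accept the others' old constants only where covalent shapes and values match. Then I can rank them.

If the team needs an interim comparison, I can fit the subtracted association to S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t). Here Rm is the amplitude without loss, L the load, kloss the complex's release rate, D the reference's decline, and C the leptin concentration. I would still need to fix koff from covalent data, and the fit's dependence on starting guesses rules it out for final constants.

Evidence on how often this happens is thin, so all six may prove fine.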